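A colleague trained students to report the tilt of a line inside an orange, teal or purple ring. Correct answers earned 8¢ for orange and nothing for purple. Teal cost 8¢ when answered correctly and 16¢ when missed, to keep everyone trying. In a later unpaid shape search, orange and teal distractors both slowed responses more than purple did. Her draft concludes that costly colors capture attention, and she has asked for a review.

Attention is reinforced whenever a hit pays better than a miss. Finding teal saved 8¢, so its capture may reflect reward. Retrain with every error and timeout worth zero. Correct teal answers should lose 10¢ on 80% of trials and win 10¢ otherwise, with orange reversed and purple unpaid. Mention only that money can be won or lost, and most students will keep responding. Always present the color with the fewest correct answers, so practice stays matched. Afterward, ask what determined earnings. Teal capture concentrated among students who mention color would suggest deliberate withholding.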